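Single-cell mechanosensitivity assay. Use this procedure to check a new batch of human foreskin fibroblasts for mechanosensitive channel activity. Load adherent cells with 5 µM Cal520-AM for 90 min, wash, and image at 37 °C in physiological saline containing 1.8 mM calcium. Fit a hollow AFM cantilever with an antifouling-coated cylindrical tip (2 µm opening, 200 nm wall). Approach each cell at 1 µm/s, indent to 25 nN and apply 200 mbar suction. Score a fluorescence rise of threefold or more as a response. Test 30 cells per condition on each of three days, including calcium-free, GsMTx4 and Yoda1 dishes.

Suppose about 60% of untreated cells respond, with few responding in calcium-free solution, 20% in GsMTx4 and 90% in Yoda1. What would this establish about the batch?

It would establish that the batch has functional mechanosensitive calcium entry, with Piezo1 very likely contributing. The loss of responses in calcium-free solution shows that the signal depends on external calcium. A membrane torn by the tip would also admit calcium, so the drug dishes are the deciding evidence. They receive the same indentation and suction, and tearing should produce similar response rates in each. Instead, the channel inhibitor GsMTx4 cuts responses from 60% to 20%, while the Piezo1 agonist raises them to 90%. With 90 cells per condition, these shifts are well beyond sampling noise, and damage cannot reasonably explain them. Record the batch as mechanosensitive.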